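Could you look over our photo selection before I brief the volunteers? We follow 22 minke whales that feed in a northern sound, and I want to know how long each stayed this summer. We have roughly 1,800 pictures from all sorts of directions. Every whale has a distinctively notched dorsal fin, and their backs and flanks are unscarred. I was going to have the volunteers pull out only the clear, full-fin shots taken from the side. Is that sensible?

Yes, go ahead. I would advise differently for plain-finned whales bearing cookiecutter pits, since those can show best in the angled pictures your rule removes. Yours have unscarred bodies and distinctive notches, which read most reliably in profile.

Ask the volunteers to group the pictures by surfacing and whale, then choose the sharpest, best-contrasted side view with the fin fully exposed. They can skip strongly angled or obstructed fins. Have two people agree on each identity, then tabulate sighting dates to get the span over which each whale was seen.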